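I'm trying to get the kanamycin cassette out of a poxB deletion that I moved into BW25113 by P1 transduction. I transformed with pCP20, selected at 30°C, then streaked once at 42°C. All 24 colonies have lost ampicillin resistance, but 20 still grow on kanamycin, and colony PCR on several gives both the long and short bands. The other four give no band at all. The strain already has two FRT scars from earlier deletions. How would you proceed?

Most likely excision was incomplete and your colonies are mixtures of flipped and unflipped cells, so the strain you want is probably already there. Take three or four that gave both bands, streak them on plain LB at 37°C, and patch about 50 well-separated colonies onto kanamycin, ampicillin and plain LB. Test the doubly sensitive ones by PCR, keep those with only the short band, and purify once more.

Run BW25113 and the original transductant alongside, using primers outside the deletion. With a Keio-type cassette, the scar product should be about 1.2 kb shorter than the cassette product, while intact poxB gives the longest of the three. If the transductant already gives two bands, it is mixed or carries a duplication, so repurify it or choose another.

Set aside the four colonies with no band. They may just be failed PCRs, so repeat them with cleaner template and a control locus. If only poxB fails, Flp may have recombined that site with an older scar, separating or deleting your primer sites. Pairing each poxB primer with those flanking the older scars can reveal the new junction. Discard any clone that has one.

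If restreaking gives no sensitive colonies, retransform a verified transductant with pCP20 and select on ampicillin at 30°C. Grow a few transformants for several hours in LB with ampicillin at 30°C, then dilute about 1:1000 into plain LB and grow overnight at 42°C. Leave kanamycin out throughout. Plate dilutions for single colonies and screen again. The liquid step lets flipped and unflipped chromosomes segregate before colonies form.

Before freezing two independent clones, check all three deletion loci with their own flanking primers, since the older scars can also recombine with each other. Should rearrangements keep appearing, go back to the double mutant and delete poxB scarlessly with Cas9-assisted recombineering. If this is your last deletion and neither the marker nor polarity matters, you can simply leave the cassette in.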